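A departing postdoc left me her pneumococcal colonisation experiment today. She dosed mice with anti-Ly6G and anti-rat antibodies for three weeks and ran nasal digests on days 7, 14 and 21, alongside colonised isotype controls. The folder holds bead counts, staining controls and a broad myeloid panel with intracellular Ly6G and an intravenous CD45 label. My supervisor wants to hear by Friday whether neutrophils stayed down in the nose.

These counts come from a tissue that houses two kinds of neutrophil, one with Siglec-F and one without. During long antibody courses, the first can remain scarce while the second declines only some of the time. Suppose a quarter were Siglec-F+ and all of those vanished, with no other change. I would see just a 25% drop and might dismiss an experiment that had eliminated a whole population.

So I will rebuild the gates from live singlets, keeping CD11b+ leukocytes with intracellular Ly6G and no intravenous label. I need to make sure that her eosinophil gate has not swallowed Ly6G+ Siglec-F+ cells. Then I will divide the neutrophils using the Siglec-F fluorescence-minus-one tube.

Friday's answer needs six estimates, covering two subsets on three days. Each will be 100 × (1 − average treated count / average control count that day), shown with its confidence interval, counts, percentages and the total.

I should not presume the result, since the evidence is slim and other groups' experience varies. Those six numbers will tell me which cells she really tested, and for how long.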